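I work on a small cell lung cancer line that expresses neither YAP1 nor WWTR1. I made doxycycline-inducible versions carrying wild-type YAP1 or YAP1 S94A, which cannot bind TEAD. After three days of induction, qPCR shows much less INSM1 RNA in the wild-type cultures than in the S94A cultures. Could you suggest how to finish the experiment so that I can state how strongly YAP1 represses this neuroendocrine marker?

Add an inducible GFP line in the same vector, because S94A retains other interaction domains and could itself move INSM1. In virus-positive Merkel cell carcinoma, it can raise transcripts that wild-type lowers, so using it as the baseline exaggerates repression. Whether that happens for INSM1 needs measuring.

Grow all three lines with and without doxycycline and calculate log2(induced/uninduced) for each. Subtract the GFP value from each YAP1 value, and test both differences two-sided. Report the wild-type difference as your repression estimate, with the mutant difference beside it.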